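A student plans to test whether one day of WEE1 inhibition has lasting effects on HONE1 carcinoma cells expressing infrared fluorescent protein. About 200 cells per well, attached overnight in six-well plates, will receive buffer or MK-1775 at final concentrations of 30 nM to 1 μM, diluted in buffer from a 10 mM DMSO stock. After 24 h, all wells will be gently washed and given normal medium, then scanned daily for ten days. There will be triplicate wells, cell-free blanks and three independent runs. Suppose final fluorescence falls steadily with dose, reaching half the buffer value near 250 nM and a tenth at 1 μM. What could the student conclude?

If this result proved misleading despite clean blanks and healthy controls, I would look first at what only the treated wells received. The buffer control lacks DMSO, and solvent rises in step with dose. However, 1 μM from a 10 mM stock is just 0.01% DMSO, and 250 nM is 0.0025%. Growth effects generally need something approaching 0.5 to 1%, so a day at these levels cannot plausibly explain a tenfold loss.

Next I would look at the wash. WEE1 inhibition drives cells into mitosis, where they round up and attach weakly, so washing could selectively remove treated cells. To create your curve alone, it would have to remove about 90% of otherwise viable cells at the top dose. That is unlikely with gentle washing, and many cells stuck in such abnormal mitoses would die anyway. It could modestly exaggerate potency, which replating the washings would reveal.

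Finally, a low endpoint need not mean that the survivors remain impaired. With a doubling time of roughly a day, a fully reversible one-day pause could halve the final signal. A tenfold deficit requires more than three lost doublings, so a pause during exposure cannot explain the top dose. Your daily scans help here: once signals clear background, parallel curves on a log scale indicate early loss or delay followed by normal growth, while shallower slopes indicate continuing impairment.

The student could conclude that one day of MK-1775 causes a dose-dependent reduction in HONE1 outgrowth that is still evident ten days after washout, with half the control signal near 250 nM under these conditions. The likeliest explanation is that a fraction of cells die or lose the ability to form colonies. Fluorescence measures total cell mass, so colony counts and sizes from the same scans would help separate fewer survivors from slower growth.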